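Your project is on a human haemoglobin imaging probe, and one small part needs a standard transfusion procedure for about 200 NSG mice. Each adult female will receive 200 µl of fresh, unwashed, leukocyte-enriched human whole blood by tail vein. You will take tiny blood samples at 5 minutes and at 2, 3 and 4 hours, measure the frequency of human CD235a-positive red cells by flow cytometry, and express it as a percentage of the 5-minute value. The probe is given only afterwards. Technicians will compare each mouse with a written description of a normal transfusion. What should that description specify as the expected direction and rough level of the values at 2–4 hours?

My first instinct is to expect a falling curve. NSG mice lack lymphocytes and haemolytic complement, but they retain macrophages, which remove human red cells. That tells me the eventual outcome, though, and the technicians will measure something narrower: the circulating frequency over four hours, divided by one very early reading. It represents survival only if nearly all the injected cells are circulating at five minutes.

Five minutes should be enough for simple mixing. I am less convinced that it is enough for free circulation. Human red cells are larger than mouse cells, and here they arrive with plasma, platelets and extra leukocytes. That mixture could promote aggregation, adhesion and temporary trapping in the lungs and liver. The reference sample could then fall in a trough, with cells returning as the initial reaction subsides. Washed red cells would give me less reason to expect this.

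Could clearance outweigh that return? Over a day I expect it to, but these mice have no antibodies of their own, and their NOD-type SIRPα recognises human CD47, which should restrain early removal. If half the cells circulate initially and three quarters circulate later, the readout is 150% without a single new cell. Those numbers are only illustrative, but they show how readily release could mask destruction.

I doubt the denominator of mouse cells changes enough to matter. Tiny samples remove both species together, and shifts in plasma volume leave their ratio alone. A partly missed injection mostly cancels on normalisation, while the probe comes too late to contribute.

I would describe a normal transfusion as rising above the 5-minute value, to roughly 150% at 2–4 hours, broadly 100–200%, and possibly easing by the last sample. I am moderately confident of the direction and less sure of the size, so the range should be marked as approximate and should not alone fail a mouse.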